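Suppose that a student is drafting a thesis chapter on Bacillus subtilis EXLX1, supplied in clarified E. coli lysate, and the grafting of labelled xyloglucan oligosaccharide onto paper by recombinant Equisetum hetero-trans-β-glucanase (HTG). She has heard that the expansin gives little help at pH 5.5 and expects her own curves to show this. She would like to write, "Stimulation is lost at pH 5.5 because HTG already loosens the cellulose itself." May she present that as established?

She may state the pattern as fact, but its cause is unknown. EXLX1 stimulates grafting most at pH 4.5, moderately at pH 6–6.8, and slightly or not at all at 5.5, the optimum for HTG alone.

Her explanation is one possibility: HTG might loosen cellulose near its optimum and leave the expansin little to contribute. Alternatively, expansin might relieve unproductive binding of HTG that varies with pH. Stimulation persists in a thousandfold excess of bovine serum albumin (BSA), which argues against nonspecific blocking, but this does not establish her proposal. A pH curve would show the dip without explaining it.

The practical procedure holds whatever the cause. Because active expansin can appear dead at pH 5.5, she should assay at 4.5, with BSA in all reactions. After subtracting inactive-HTG blanks, she should divide expansin counts by those from matched empty-vector lysate, which accounts for the extract's own effects.

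Her sentence should read, "The reason for the weak stimulation at pH 5.5 is unknown; one possibility is that HTG itself loosens cellulose at this pH."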